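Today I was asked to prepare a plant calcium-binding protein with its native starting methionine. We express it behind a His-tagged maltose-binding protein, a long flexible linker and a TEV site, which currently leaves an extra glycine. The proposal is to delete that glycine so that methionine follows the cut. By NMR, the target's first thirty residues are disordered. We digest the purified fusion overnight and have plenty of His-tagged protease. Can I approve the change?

Methionine at P1′, the position just after the cut, becomes a problem when cleavage is already slow. That can happen inside cells, where protease is limited and a folded domain beside the site probably restricts access. A substitution tolerated in vitro can then leave nearly everything uncut.

My site has a flexible linker on one side and thirty disordered residues on the other, so no folded domain sits against it. I am also digesting purified material with as much enzyme as I need. The usual specificity tables are a reasonable guide here, and I will approve the change. A spacer would only spoil the native end we want.

First, I will delete the glycine codon, verify the construct and purify the fusion as before.

Second, I will exchange it into 50 mM Tris at pH 8.0 with 150 mM NaCl and 1 mM DTT, saving an undigested sample.

Third, I will set up a small overnight digest at 4 °C with 1 mg of protease per 20 mg of fusion.

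Fourth, I will run the digested and undigested samples side by side on an SDS gel, as I would for any new construct. The fusion band should give way to bands for the tag and the target. If some fusion remains, I can add enzyme or incubate longer.

Fifth, I will scale up and pass the digest over nickel resin in low imidazole. The tag, the protease and any uncut fusion should bind while the target flows through.

Finally, I will polish the target by size exclusion and check its intact mass to confirm that it begins with the intended methionine.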